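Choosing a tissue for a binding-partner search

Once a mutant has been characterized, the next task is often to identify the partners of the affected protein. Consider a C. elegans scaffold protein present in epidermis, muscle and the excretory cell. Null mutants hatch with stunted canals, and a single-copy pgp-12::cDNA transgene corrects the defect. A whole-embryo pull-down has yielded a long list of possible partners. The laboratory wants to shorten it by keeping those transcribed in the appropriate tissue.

The shortlist depends on where the scaffold acts, so settle that first. Keeping only excretory transcripts could discard the real partner. Although called excretory-specific, pgp-12 and glt-3 promoters also drive reporters elsewhere in embryos, when canal outgrowth begins. The rescue is therefore compatible with action in the excretory cell or in other tissues. This extra expression has been described only qualitatively, and a single-copy construct needs its own inspection.

1. Examine a reporter with the same fragment and copy number in whole embryos, up to hatching.
2. If other cells express it, repeat the rescue with the 785 bp upstream of the T28H11.8 start codon. Its expression is detected from threefold onward, so failure could simply reflect late onset.
3. Test necessity by expressing ZIF-1 from that fragment in animals whose endogenous scaffold carries ZF1. Verify that neighboring cells retain the protein.
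4. Score hatching and canals in driver-only and tag-only controls. Endogenous ZIF-1 destroys tagged proteins in early somatic cells, so use zif-1(gk117) if the scaffold is required then.

Filter by excretory expression once these tests support that site.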